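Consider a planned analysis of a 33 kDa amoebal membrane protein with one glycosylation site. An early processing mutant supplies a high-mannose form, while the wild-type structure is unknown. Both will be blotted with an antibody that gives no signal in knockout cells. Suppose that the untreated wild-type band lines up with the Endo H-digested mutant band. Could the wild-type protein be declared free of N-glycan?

A cross-reacting band is the familiar objection, but the blank knockout answers it.

The inference is weaker where it equates matching a standard with having nothing attached. A match is informative only if the alternatives would run elsewhere, and weight alone cannot predict that, because conformation, charge and detergent loading also govern mobility.

This standard retains one GlcNAc. A heavily trimmed glycoprotein could align with it and be wrongly reported as unglycosylated.

Despite weighing only 0.2 kDa, the retained sugar can leave such a protein perceptibly above its PNGase F product, probably through those other influences. The precedent is a single protein, so each gel system needs calibrating. Digest mutant extract completely with each enzyme, and run the two side by side, with wild type next to PNGase F. Aim for narrow bands of equal strength. If the digests consistently separate, a wild-type band at the upper position suggests residual sugar. If they coincide, leave the question open pending mass spectrometry.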